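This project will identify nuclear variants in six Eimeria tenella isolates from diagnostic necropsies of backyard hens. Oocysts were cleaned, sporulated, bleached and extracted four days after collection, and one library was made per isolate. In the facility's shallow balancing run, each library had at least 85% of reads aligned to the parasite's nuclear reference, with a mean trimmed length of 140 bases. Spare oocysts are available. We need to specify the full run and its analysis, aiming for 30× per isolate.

We will sequence the existing libraries. Extraction this soon after collection is a problem when host and bacterial DNA survives cleaning and crowds out the parasite. In that case, about five weeks in 2% potassium dichromate at room temperature can increase nuclear coverage some tens of times, mostly after sporulation and probably through contaminant decay, with no meaningful organellar penalty. Here, the balancing run shows that at least 85% of reads are already nuclear. There is little foreign DNA to remove, so aging the spare oocysts would delay the project for almost no gain.

1. We will set the read target from depth = reads × trimmed read length × nuclear mapping fraction ÷ genome size. For 30×, this requires 30 × 53,000,000 ÷ (140 × 0.85), or about 13.4 million reads per library.
2. We will request 16 million reads per library, counting each mate separately, to allow for duplicates and uneven pooling.
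3. We will trim adapters and poor-quality ends, then align against the parasite's nuclear, mitochondrial and apicoplast references together with the chicken genome. Organellar reads should amount to several percent of parasite reads and will be excluded from nuclear depth.
4. We will compare each mapped fraction with its value in the balancing run and classify the unmapped reads. Because the libraries are the same, a large difference would prompt a check of sample labels and processing settings.
5. We will mark duplicates and report mean nuclear depth and the proportion of the genome covered. Any library below target will receive additional reads if its duplicate rate permits.
6. We will call variants, filter them for depth and mapping quality, and mask repetitive regions. Isolates will be compared only at positions adequately covered in all six.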